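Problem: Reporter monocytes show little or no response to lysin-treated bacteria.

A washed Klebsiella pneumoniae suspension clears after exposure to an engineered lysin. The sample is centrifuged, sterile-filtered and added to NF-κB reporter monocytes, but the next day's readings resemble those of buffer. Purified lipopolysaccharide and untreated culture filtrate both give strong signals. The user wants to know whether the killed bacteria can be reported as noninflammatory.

Most people first add more of the same sample, or accept the negative because the controls worked. Neither tests whether the activity stayed on the filter. A 0.22 µm membrane can reduce a severalfold response to background even while untreated culture filtrate remains active. Cationic lysins may aggregate lipopolysaccharide, peptidoglycan and DNA, in which case low-binding membranes would retain them too. Repeat the assay with unfiltered material.

1. Find a lysin dose and exposure that leave no colonies, and treat washed bacteria in endotoxin-free buffer.
2. Reserve some whole lysate. Spin the remainder and note the settings. Five minutes at 6,000 × g is a sensible but unvalidated start.
3. Keep most of the supernatant unfiltered. Filter a matched aliquot for comparison only.
4. Spread 100 µL of each fraction on agar, neutralizing leftover lysin. Require no growth after at least overnight incubation at 37°C, which detects about 10 CFU/mL. If there is growth, intensify treatment or lower the inoculum.
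5. Resuspend the fractions and add 20 µL to about 50,000 monocytes in 180 µL. Run several dilutions in triplicate for 20 hours, with antibiotics active against your strain.
6. Include buffer, lysin alone, untreated culture filtrate and known agonists, and measure monocyte viability. To look for masking, compare sonicated bacteria with and without lysin, provided both pass the plating test.
7. Divide signals by the vehicle signal. If the unfiltered response is clearly elevated and readings are in the linear range, calculate fractional loss as (unfiltered fold − filtered fold)/(unfiltered fold − 1). Repeat for whole lysate against supernatant.
8. Report the less processed fraction wherever a step removes activity.

Filtering is acceptable if the pairs agree or only filterable material matters. If survivors make it unavoidable, state that total activity may be underestimated. This advice rests on one lysin and one strain, and aggregate trapping is unproven, so let your own pairs decide.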